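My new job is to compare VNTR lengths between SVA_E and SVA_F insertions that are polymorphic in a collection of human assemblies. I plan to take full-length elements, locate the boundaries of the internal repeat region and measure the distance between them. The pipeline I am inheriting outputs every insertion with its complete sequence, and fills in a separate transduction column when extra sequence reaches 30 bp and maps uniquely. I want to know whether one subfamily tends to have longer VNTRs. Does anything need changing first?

A hasty review would call my VNTR lengths biased because the pipeline misses some transductions, and that would be wrong.

It does miss them. Polymorphic human SVAs can carry 3′ transductions of only 9 bp, and longer segments sometimes align to several places. If I were counting transductions or tracing source elements, I would have to check the short ones against candidate sources and their flanks, and work through the multiple hits.

But my measurement is internal. The VNTR sits between the Alu-like region and SINE-R, whereas transduced sequence lies outside the SVA proper. An unlabelled segment at the 3′ end moves neither VNTR boundary. It cannot remove an element from my sample either, because the pipeline outputs the insertion whether or not that column is filled.

What I need is consistent boundaries. I'll align each element to its subfamily consensus, mark where the Alu-like region ends and SINE-R begins, and count the assembled bases between them. Then I'll compare the two length distributions, leaving the transduction settings as they are.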